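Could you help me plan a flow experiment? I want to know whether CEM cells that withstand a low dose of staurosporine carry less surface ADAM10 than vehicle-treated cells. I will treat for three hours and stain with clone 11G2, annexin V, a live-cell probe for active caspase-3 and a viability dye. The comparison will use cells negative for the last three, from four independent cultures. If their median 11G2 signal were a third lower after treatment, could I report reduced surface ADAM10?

Yes, provided the difference is consistent across your cultures. This antibody becomes hard to interpret when the cells being measured are apoptotic. CEM cells driven into apoptosis by staurosporine nearly all turn 11G2-negative, even as their ADAM10-dependent shedding of CD43 increases, so a claim of protein loss in those cells needs a measurement independent of that epitope. Your comparison includes only cells negative for both annexin V and active caspase-3, and ordinary 11G2 staining suits that population.

1. Split each culture into drug and vehicle flasks at equal density, and harvest them together. Collect extra cells, since some will fall outside your gate.

2. Load the caspase probe according to its instructions. Stain equal numbers of intact, unfixed cells with the same titrated amount of 11G2, then add annexin V and the viability dye. Keep calcium in the buffer so that annexin V stays bound.

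3. Prepare single-stain compensation controls and, for each treatment, a background tube containing everything except 11G2. Acquire all samples with the same settings.

4. Select single cells that exclude the dye, and then those negative for both apoptosis markers. Keep all of these gates, because early apoptotic cells still exclude viability dye.

5. Within that population, subtract the median background from the median 11G2 signal. Divide the corrected treated value by the corrected vehicle value from the same culture.

6. Summarize the four ratios with a confidence interval, treating each culture as one replicate. State what fraction of cells passed the gates, so readers know which population you describe.

You need no second antibody or biochemical confirmation for this question. If the ratios sit consistently near two thirds, report that surface ADAM10 is about a third lower on the non-apoptotic cells remaining after treatment.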